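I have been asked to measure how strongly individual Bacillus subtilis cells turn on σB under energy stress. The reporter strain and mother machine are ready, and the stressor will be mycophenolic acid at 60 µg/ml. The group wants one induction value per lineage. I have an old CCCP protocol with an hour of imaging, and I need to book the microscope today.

I need a much longer booking. With 40 µM CCCP, the signal is half-maximal in about 20 minutes and then fades, but mycophenolic acid needs about 190 minutes and stays high. One hour would catch almost nothing. I will image every 10 minutes for at least 10 hours after the drug arrives and find where (mean signal − baseline)/(maximum − baseline) stays above 0.9. My guess is 6–8 hours, which the trace must confirm. Each lineage's value will be its average over four to six plateau frames, minus its pre-stress baseline.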